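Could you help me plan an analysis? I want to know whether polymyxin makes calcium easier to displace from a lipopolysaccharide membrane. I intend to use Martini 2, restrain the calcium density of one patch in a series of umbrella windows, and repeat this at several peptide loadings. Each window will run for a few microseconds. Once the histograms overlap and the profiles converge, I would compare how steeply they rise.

The most important addition is a mobility check on every window. In Martini 2, pulling calcium from the patch freezes the neighboring ions, core sugars and water, even without peptide, and polymyxin triggers this at milder depletion. You could end up comparing a frozen patch with a fluid one at the same density, which neither of your checks tests. This is established for Ra-LPS/POPE with up to five colistins, and is a reason to look in other systems.

1. Run an unbiased, peptide-free membrane as your mobility baseline.
2. Define density as ξ = N/(πr²), with N a smoothly switched calcium count in a membrane-spanning cylinder of radius r = 1.2 nm.
3. For every window and loading, calculate RMSF = √⟨|x − ⟨x⟩|²⟩ from each lipid A phosphate's position x. Plot the mean against ξ, and look for drops below baseline.
4. In low-RMSF windows and all those you will fit, map headgroup-region water density over the final microsecond. Frozen beads leave sharp spots.
5. Fit F = k(ξ − ξ₀)² + c near each minimum, giving the stiffness k and preferred density ξ₀.
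6. If the fitted windows retain baseline mobility at all loadings, the comparison holds within Martini 2. Otherwise, report it as confounded and try refitting where every loading stays mobile. Such a range may not exist, or may give the same answer.
7. Repeat with and without peptide in another force field. Atomistic runs are expensive but workable, and can expose disagreement without deciding who is right.

Expect polymyxin to roughly double k in Martini 2, probably through freezing, although the parameters could also stiffen the profile directly. Atomistically, expect one peptide to lower k by around 15%, with no freezing. Resolution and parameters could each contribute to that contrast. Hold back any statement that polymyxin helps or hinders displacement until step 7 confirms the direction.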